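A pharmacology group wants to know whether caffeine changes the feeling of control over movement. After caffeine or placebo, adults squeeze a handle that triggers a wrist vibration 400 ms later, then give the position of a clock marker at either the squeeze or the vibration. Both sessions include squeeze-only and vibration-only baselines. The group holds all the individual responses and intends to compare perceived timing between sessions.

**1. What should the group do above all?**

It should fit a false-report mixture to each person's untrimmed trials in each session. With times measured from the squeeze, baseline means and variances fix normal densities fA for the squeeze and fO for the vibration, the latter moved 400 ms later. Squeeze reports follow (1 − p)fA + p·fO, and vibration reports follow the reverse. The shared probability p of reporting the wrong event is estimated by maximum likelihood.

**2. Why not compare baseline-corrected means?**

Mistakes pull each mean inward by about p × 400 ms. If caffeine merely cut mistakes from 5% to 2%, each shift would shrink by about 12 ms with perception unchanged.

**3. What would support a perceptual reading?**

A causal-inference model, which integrates the two signals according to how probably they are linked, should beat both the mixture and a baseline-only null. Compare AIC within each person, counting gaps under about 2.5 as ties. Plan beforehand to show the drug comparison with and without people favoring false reports, although their fits do not prove that they lack binding.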